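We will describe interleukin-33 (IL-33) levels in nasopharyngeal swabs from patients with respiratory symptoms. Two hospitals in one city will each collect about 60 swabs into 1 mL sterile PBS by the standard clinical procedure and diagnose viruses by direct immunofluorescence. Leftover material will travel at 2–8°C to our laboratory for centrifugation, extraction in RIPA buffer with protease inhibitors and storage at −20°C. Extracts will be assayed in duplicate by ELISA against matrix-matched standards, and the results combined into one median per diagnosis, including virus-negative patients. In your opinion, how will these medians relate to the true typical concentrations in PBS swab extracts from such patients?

Let's imagine our medians turn out wrong despite tight duplicates and good standard curves. Those controls tell us that the assay works in this matrix, but they cannot see what happened before extraction, so we work backwards from there.

First we reach the time in transit. IL-33 is stored in epithelial nuclei, and once released it can be oxidised or cleaved, which may change antibody recognition. Fresh standards would miss that loss. To distort the medians badly, though, it would have to affect much of the IL-33 in a typical sample. We have chilled transport within one city, protein inside intact cells is relatively protected, and we add protease inhibitors at lysis. Some loss is plausible, especially after long waits or prolonged storage at −20°C, but nothing here points to wholesale loss.

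One step further back, we reach the two hospitals. Could one swab more vigorously, or use more cells for immunofluorescence, and so leave us less IL-33? It could, and if that hospital also supplied most cases of one virus, a site effect would resemble a diagnosis effect. We would need both a substantial offset and an uneven case mix for that. Here both sites use the same buffer, volume, collection procedure and diagnostic method, and we do all the extractions and assays ourselves. Any remaining offset is probably small beside the variation between patients, which can easily be severalfold, so pooling is reasonable.

We should therefore expect the medians to approximate the true typical concentrations in these PBS swab extracts, including those from virus-negative patients, with no major distortion from combining hospitals. We can report one median per diagnosis in pg/mL of extract, with its interquartile range and sample count, bearing in mind that rarer diagnoses will have less precise estimates.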